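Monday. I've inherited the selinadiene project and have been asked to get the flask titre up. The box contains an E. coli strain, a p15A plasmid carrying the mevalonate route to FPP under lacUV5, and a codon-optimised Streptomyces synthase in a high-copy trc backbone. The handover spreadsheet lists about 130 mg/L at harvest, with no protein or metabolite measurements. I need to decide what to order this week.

I'm tempted to push the pathway harder, but nothing here shows that trc makes enough synthase, whatever the codons or copy number. Any surplus FPP would just inhibit mevalonate kinase. I'll therefore keep the moderate upstream plasmid and order a ColE1-type T7 vector for the synthase, plus a DE3 version of our host to provide the polymerase. That might triple production or add merely a fifth. With so little precedent, I'll grow both promoter versions side by side in the DE3 background before promising anything.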